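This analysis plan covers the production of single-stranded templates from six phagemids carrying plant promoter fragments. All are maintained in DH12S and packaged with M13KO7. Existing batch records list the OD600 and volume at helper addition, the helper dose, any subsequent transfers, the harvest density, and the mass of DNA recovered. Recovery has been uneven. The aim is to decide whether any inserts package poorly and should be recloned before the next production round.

Yield from this host and helper reflects the number of cells initially infected. Normalizing to harvest density could therefore blame an insert for a difference in handling.

1. We will estimate cells at infection as OD600 × 8 × 10⁸ × mL and plot recovered DNA against that number. Per milliliter, infection at 0.05–0.1 is expected to give several-fold less than infection at the plateau near 0.6.
2. Batches diluted after infection will be analyzed separately, because expansion can reduce ssDNA below detection.
3. Helper doses above 3–5 pfu per cell will not be treated as compensation, since almost all cells are already infected.
4. Before any recloning, each suspect construct will be infected at OD600 0.6 in its final volume, given kanamycin to 75 µg/mL after two hours, and grown overnight undiluted.

The evidence for these expectations is narrow, and laboratories disagree. We will verify them with one construct by varying infection density at a constant helper-to-cell ratio, with and without dilution. Particles from 1 mL samples will be digested with SDS and proteinase K and compared on a 0.7% agarose gel.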